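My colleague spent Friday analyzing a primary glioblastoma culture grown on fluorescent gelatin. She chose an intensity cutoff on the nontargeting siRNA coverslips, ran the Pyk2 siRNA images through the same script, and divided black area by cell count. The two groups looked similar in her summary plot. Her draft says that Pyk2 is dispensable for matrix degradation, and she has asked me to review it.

Inspect the raw knockdown images, with any actin staining, for sharp holes beside bright, wrinkled gelatin. Pyk2-depleted cells can tear a layer that controls leave in place, and counting those holes could conceal reduced digestion. Mark tears and folds blind in both groups, omit them before background correction and thresholding, and recount area and nuclei within what remains. Show the torn area, the share of cells lost and both versions of the result. These cues are unvalidated, so check whether suspect holes still form with GM6001. If the holes cannot be classified, report the knockdown as unquantifiable.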